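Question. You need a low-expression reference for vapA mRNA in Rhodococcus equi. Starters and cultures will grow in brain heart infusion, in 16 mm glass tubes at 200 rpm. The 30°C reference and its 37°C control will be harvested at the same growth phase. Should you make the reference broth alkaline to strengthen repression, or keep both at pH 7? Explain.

Model answer. Unequal growth rates are the obvious concern, but harvesting by phase deals with them.

A baseline also depends on supplies that are assumed to be inert, and products sold under one name can differ in biological activity. Preparations of the blood protein alpha-1-antitrypsin, for instance, differ in whether they make cells release anti-inflammatory material, probably because of how they were purified. The corresponding danger here is that certain lots of plastic tubes induce vapA at 30°C, hiding most of the temperature response.

That requires growth in plastic, however, and these cells grow in glass from the starter onward. In glass, 30°C keeps expression low without alkaline broth. Keep both cultures at pH 7, grow three independent replicates, and expect a contrast on the order of a hundredfold.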